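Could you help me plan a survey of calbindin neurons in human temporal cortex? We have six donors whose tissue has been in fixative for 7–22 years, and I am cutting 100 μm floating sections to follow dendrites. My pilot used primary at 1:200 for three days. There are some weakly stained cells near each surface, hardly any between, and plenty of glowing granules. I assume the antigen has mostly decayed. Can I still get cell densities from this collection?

Quite possibly, but counting the pilot would miss the deep cells. Antigen loss during storage would not spare the surfaces you have only just cut. More likely, the antibody is being depleted or moving slowly through cross-linked tissue. The most useful change is to supply fresh primary repeatedly, which often works without antigen retrieval or clearing. Set aside about eleven days.

1. Take adjacent sections, including some from the 22-year brain, and assign them to one, two or three primary rounds. Include no-primary controls.
2. Place them in phosphate-buffered saline under ultraviolet light for 18–24 hours to reduce the autofluorescence masking weak cells. A 30-watt lamp or culture hood is adequate.
3. Treat with 0.3% Triton X-100 for 30 minutes, then add 2% horse serum and block for two hours.
4. Shake in primary, at 1:200 in blocking solution, for 72 hours at 4 °C.
5. For each additional round, discard the solution and give freshly made primary another 72 hours. At your thickness, expect to need three rounds altogether.
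6. Wash and give two hours of secondary at room temperature, then repeat with fresh secondary. Wash and mount.
7. Image the full thickness at fixed confocal settings, subtract background and plot signal against depth. A central trough points to incomplete penetration, while a continuous fall away from the objective points to optical loss.

Use the smallest number of rounds that gives convincing cell bodies and dendrites evenly throughout. If three fail, move to a different calbindin antibody.

The evidence is limited and mostly concerns 50 μm sections, so your depth plots matter, and anything beyond 100 μm is untested. Nor is it established that fresh rounds beat a stronger solution or one equally long incubation. You can add those conditions if you have sections to spare.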